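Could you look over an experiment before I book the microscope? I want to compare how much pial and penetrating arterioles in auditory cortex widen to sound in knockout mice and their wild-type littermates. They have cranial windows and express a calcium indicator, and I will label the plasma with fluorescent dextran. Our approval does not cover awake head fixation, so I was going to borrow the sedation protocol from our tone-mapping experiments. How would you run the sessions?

Read that protocol before borrowing it, because calcium imaging recipes often contain chlorprothixene. It seems a sensible way to avoid isoflurane's vasodilation, yet it can almost eliminate sound-evoked arteriolar dilation, even with longer stimuli. Wide-field calcium responses stay nearly normal, so you could get two flat vessel traces and wrongly declare the genotypes alike.

1. Induce briefly and hold every mouse at about 1% isoflurane. Leave out chlorprothixene entirely, since its effect may persist in combination. At this dose, resting vessels widen little, and evoked dilation is delayed but preserved or enhanced. Blunting is reported above about 1.5%.
2. Wait for resting diameter to stabilise.
3. Find the responsive area and separate arteries from veins with dual-wavelength intrinsic imaging.
4. Match vessel size and depth between genotypes. Isoflurane delays arteries wider than 50 µm most, and depth also affects timing.
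5. Start with 2 seconds of 80 dB white noise, interleaved with silent trials.
6. Choose the peak window and trial spacing from anaesthetised pilot traces, since awake timings may miss the peak.
7. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset time and peak time too.

The chlorprothixene evidence is limited and results vary between labs, so test a few wild types first. Their dilation should clearly exceed silent-trial fluctuations, and periodic sounds should produce a vascular spectral peak at the repetition frequency. Wide resting vessels with weak responses suggest too much isoflurane. Unusually still vessels with intact calcium signals suggest vascular drug suppression.

Finally, describe your result as a comparison under anaesthesia. Even 1% isoflurane suppresses responses in neuronal cell bodies and loosens the link between activity and blood volume, so claims about normal coupling would need awake animals.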